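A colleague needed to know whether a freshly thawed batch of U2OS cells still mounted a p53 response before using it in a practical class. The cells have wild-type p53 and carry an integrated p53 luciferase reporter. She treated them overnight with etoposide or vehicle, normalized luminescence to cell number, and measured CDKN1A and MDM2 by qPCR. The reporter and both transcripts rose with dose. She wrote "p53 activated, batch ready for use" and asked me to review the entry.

Her conclusion is reasonable, and the deciding fact is the drug she used.

I would question this evidence if it came from an intercalator that destabilizes nucleosomes. Such compounds, doxorubicin included, can switch on an integrated reporter without p53, and at least one induces endogenous targets that way too. Luciferase and qPCR can then agree for a reason unrelated to p53. A claim of activation would need matched p53-deficient cells and a control that damages DNA without evicting histones.

Etoposide is exactly that kind of control. It produces DNA breaks through topoisomerase II while leaving nucleosomes in place, and its activation of the reporter depends on p53. She has also accounted for cell number, included a vehicle and seen a dose response. I would sign off the entry and release the cells without further experiments.

Laboratories have had mixed results on the intercalator effect, so anyone who later substitutes doxorubicin should check it in wild-type and knockout versions of this line. The class can proceed with etoposide as planned.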